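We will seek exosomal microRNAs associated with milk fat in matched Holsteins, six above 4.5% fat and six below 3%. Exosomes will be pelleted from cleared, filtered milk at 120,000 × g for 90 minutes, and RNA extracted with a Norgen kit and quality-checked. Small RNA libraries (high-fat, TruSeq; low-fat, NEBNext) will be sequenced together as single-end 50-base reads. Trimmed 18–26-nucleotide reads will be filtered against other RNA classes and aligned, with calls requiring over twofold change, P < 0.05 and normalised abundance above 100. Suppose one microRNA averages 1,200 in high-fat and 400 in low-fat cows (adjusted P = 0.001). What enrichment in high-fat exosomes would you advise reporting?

The observed ratio is 1,200 divided by 400, or threefold, which passes all the stated thresholds. However, read abundance reflects both the amount of a microRNA and its efficiency of conversion into a library, and every high-fat sample uses TruSeq while every low-fat sample uses NEBNext.

Adapter ligation does not run to completion equally for all microRNAs. Its rate depends on sequence, folding with the adapter and reaction conditions, which differ between these kits. As a rough scale, the relative recovery of an individual microRNA can differ severalfold, and sometimes more than tenfold. Only a threefold bias is needed to produce this entire result, and a larger one could conceal a true depletion.

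Sequencing together cannot undo bias already built into the libraries, and normalisation corrects overall depth without correcting sequence-specific recovery. The small adjusted P value shows a consistent difference, which a kit effect would also produce. Because kit and fat group coincide completely, no statistical adjustment can separate them.

No biological enrichment should be reported from these data, only a threefold read difference confounded with library preparation. All twelve RNA samples should be prepared with one kit, with groups mixed across batches. If the libraries already exist, they should be remade, or this candidate measured in the original RNA using one RT-qPCR assay.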